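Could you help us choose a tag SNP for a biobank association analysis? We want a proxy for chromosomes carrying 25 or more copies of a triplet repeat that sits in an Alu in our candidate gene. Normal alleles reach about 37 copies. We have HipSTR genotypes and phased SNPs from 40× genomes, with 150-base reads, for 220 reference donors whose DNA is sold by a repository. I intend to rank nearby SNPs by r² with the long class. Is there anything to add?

Your ranking depends on knowing which chromosomes carry long alleles, so remeasure the repeat first. At an Alu-embedded triplet, short-read calls can disagree with long-read amplicons in most carriers of longer normal alleles. HipSTR often reports just the shorter allele, which could make an excellent tag look poor. ExpansionHunter also disagrees often, though not necessarily in that direction. The evidence is narrow, but a likely cause applies here: few reads cross a long allele with usable flank on both sides, even when it fits within 150 bases.

1. Use the genomes to define SNP haplotypes and choose donors representing them. If you enrich for particular haplotypes, account for that when estimating r².
2. Order DNA for everyone entering the calculation. Include confident homozygotes, since a missed allele may leave no warning.
3. Run long-range PCR with primers in unique sequence outside the Alu, and note the band sizes on a gel.
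4. Purify the products and aim for about 3,000 nanopore reads through the repeat per donor. That is a workable depth, with no established minimum. Process every sample with the same basecalling model.
5. Call both alleles with TRGT, holding the repeat boundaries constant.
6. Examine individual reads, particularly where calls contradict bands or haplotypes. PCR can stutter and favor short products. Two short alleles in someone with a typically long haplotype suggest dropout, although a rare recombinant is possible.
7. Size a subset by capillary fragment analysis, including alleles near 25 copies. Basecalling can shift counts by a few units at some repeats regardless of depth, enough to move chromosomes across your cutoff. You need to learn whether it does so at yours.

Then assign the validated alleles to haplotypes, classify them, and rank the SNPs by r². If you cannot obtain these measurements, describe the lengths as approximate and the tag as provisional.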